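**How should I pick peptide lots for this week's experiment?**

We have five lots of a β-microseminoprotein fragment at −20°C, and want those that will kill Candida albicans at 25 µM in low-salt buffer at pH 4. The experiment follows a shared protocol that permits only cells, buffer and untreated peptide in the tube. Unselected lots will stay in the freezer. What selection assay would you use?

**Best answer**

Choosing among stored reagents by activity raises the possibility that some are merely blocked by a bound inhibitor, and will be mistaken for ruined. These fragments can indeed lose killing in storage, probably to trace calcium, and regain it with EDTA.

The distinction matters only if you could use the recovered activity, or meant to discard the failures. Your protocol allows no additives, and you're keeping every lot. A masked lot is as unsuitable this week as a degraded one.

So simply compare peptide with buffer alone. Use replicate tubes of about 10,000 cells at matched volume and pH, incubate for four hours at 37°C, and plate. Set the pass mark from fresh peptide of the same sequence, and take the lots that reach it.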